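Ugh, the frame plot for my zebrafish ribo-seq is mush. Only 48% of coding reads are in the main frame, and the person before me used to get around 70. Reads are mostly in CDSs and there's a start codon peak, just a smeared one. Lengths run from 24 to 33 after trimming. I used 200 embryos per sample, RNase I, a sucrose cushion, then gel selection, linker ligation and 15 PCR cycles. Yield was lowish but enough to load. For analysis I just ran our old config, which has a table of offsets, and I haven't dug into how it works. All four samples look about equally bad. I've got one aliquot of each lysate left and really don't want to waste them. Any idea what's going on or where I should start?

My best bet is that the old offsets don't fit your reads, so leave the lysates frozen and reanalyse first. Split reads by length, then plot the frame and start codon profile of the raw 5′ ends for each.

- If individual lengths show strong phasing, the offsets are scrambling it when pooled. Recalculate them with riboWaltz or plastid, expecting about 12 nt for 28 to 29 nt reads, and keep the well-phased lengths.
- If alignments show frequent 5′ mismatches or soft clipping, check trimming. Leftover UMI bases or untemplated additions shift the apparent ends. Confirm that the config matches your linker and annotation.
- If every length is poorly phased despite clean trimming, suspect incomplete RNase I digestion, especially if reads skew towards 31 to 33 nt. Compare enzyme per microgram of RNA, time, temperature and supplier with your predecessor's, since unit definitions differ between suppliers.

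Run your predecessor's raw data through the same pipeline too. Getting 70% points to a difference in your libraries, while getting about 48% implicates the analysis.

If digestion looks responsible, try 0.5, 1, 2 and 4 times your dose on fresh practice lysate and sequence shallowly before committing the aliquots. For gene-level translation efficiency, your existing data are probably usable already.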